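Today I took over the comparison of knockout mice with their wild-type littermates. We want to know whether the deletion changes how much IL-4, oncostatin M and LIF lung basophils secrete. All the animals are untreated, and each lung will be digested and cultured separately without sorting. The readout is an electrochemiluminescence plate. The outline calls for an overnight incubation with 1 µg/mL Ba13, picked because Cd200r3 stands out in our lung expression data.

I can only see a knockout defect if the wild type responds, so the stimulus comes first. Having the transcript does not guarantee a response to the antibody. In digested lung, Ba13 at this concentration may release none of these cytokines, and two flat groups would tempt me to say the gene does not matter. A different detector cannot fix that.

I will crosslink FcεRIα with 1 µg/mL MAR-1 instead, which works on unprimed cells from untreated mice. Every animal gets stimulated, isotype and medium-only wells, each holding a million cells in DMEM with serum.

I am also cutting the incubation to 3 hours. Waiting until tomorrow would add spontaneous release and risk missing LIF, which is back at control levels by 24 hours.

This behavior is not firmly established, and other labs' experience is uneven. I will therefore try both antibodies on spare wild-type lung first, looking for IL-4 above isotype. In the main run I will count basophils per mouse, and I will purify or deplete them before assigning any difference to them.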